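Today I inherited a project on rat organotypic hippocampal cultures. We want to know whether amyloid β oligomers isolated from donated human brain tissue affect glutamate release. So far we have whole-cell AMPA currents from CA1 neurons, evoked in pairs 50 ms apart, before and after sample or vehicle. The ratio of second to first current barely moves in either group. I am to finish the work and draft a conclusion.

I should image release with pHluorin before concluding anything. Low oligomer doses can boost release, higher ones can depress it, and a flat ratio excludes neither. Receptors already desensitized at rest might conceal a boost. That account is unreplicated, and labs differ on whether desensitization ordinarily reduces the ratio, so I must check it in our rat tissue.

As backup, I will record both groups in 100 µM cyclothiazide to block desensitization, with time-matched cultures lacking it to reveal the drug's own effect. Imaging counts most because it bypasses the receptors.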